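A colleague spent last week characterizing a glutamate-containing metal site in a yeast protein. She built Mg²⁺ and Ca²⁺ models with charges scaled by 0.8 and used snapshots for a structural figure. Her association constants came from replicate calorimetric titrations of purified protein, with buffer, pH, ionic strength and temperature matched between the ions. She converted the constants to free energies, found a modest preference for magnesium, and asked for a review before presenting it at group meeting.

Her comparison is appropriate, and she can present it. A modest magnesium advantage at a carboxylate deserves suspicion when the affinities are calculated from simulations that scale both ions by 0.8. That choice can make calcium bind too weakly, shifting the difference by around 3 kJ/mol, and such calculations need each ion calibrated against acetate.

Here the constants were measured by calorimetry. The simulations supplied only a picture, so their charges never entered the free energies. Recalibrating the models would leave her result exactly where it is.

The ordinary analysis therefore applies. She should subtract dilution heats, confirm that the binding model fits the titrations, and use ΔG° = −RT ln(Ka·c°), where Ka is the association constant and c° is 1 mol/L. The selectivity is ΔG°(Mg) − ΔG°(Ca) = −RT ln[Ka(Mg)/Ka(Ca)], with negative values favoring magnesium. The replicate titrations provide its confidence interval. If that interval excludes zero, she can state that the protein prefers magnesium under her solution conditions.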